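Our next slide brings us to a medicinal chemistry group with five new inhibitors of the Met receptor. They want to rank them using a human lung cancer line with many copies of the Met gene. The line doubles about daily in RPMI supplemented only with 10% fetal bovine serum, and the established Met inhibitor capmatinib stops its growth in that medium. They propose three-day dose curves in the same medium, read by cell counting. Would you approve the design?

Think back to when such an assay misleads us. Extra receptor genes don't guarantee freedom from the ligand, which for Met is hepatocyte growth factor, or HGF. One amplified line from a recurrent mouse mammary tumor proliferates only when HGF is supplied. Leave it out, and there is too little growth for an inhibitor to show its effect. Laboratories get different results on this point, which is why you compare an unfamiliar line's growth and drug response with and without HGF.

Now look at what our chemists already have. Their cells double daily with no added HGF, and a Met inhibitor stops them under exactly those conditions. So there is growth to measure, and blocking Met suppresses it. However the receptor gets activated in these cells, the assay can reveal what we want it to reveal.

I would approve it as written. Seed replicate wells in the usual RPMI, apply each dilution series alongside matched solvent controls, and count on day three. Then fit the curves and rank the five compounds.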